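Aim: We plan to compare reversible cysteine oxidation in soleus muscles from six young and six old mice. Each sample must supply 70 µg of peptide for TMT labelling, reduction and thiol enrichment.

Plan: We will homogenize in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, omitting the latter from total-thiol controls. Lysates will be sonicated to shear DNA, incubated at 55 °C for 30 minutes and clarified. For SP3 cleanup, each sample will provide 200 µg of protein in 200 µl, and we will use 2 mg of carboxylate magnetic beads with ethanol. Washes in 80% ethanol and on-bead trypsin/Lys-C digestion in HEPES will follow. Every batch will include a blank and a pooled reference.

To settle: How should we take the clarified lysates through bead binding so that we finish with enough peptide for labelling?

We need 70 µg of peptide from 200 µg of protein, so our overall recovery must reach 35%. Our 2 mg of beads already gives a tenfold excess by weight, and protein at 1 mg/ml should aggregate onto them readily. More beads would probably add little. The setting still open is the ethanol concentration, which determines how much protein leaves solution.

An equal volume of ethanol gives about 50% and often works, but it leaves less margin for proteins kept soluble by our detergents. We should expect capture to improve and then flatten as we approach 80%. Going to 90% would double the volume again, dilute the beads and increase the risk of precipitating buffer. That matters because each sample contains roughly 10 mg of MES, which could lower the digestion pH if much of it came through. At 80%, MES falls to 50 mM and each detergent to 0.2%, and we would expect them to stay largely dissolved and leave with the supernatant and washes.

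It is tempting to raise the pH to the mildly alkaline range often used for SP3. However, the lysates still contain abundant N-ethylmaleimide, which reacts increasingly with lysines as pH rises and could compromise both digestion and TMT labelling. Capture at high ethanol is driven mainly by aggregation, so pH 6.0 is unlikely to prevent it. DNA could make the beads stringy and hard to wash, but our sonication and clarification already address that. Binding should be largely complete within minutes, and a much longer incubation risks compact clumps that digest poorly.

We should therefore remove the storage liquid from the washed beads, disperse them in the 200 µl of lysate at its existing pH, and add 800 µl of absolute ethanol. After ten minutes of gentle mixing at room temperature, we will collect them on the magnet, wash three times and digest without letting them dry hard. We can be fairly confident of exceeding 70 µg. Since soleus gives us little spare material, our one precaution should be to take an aliquot of the pooled reference and a blank through first, and measure peptide yield before committing the twelve samples.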